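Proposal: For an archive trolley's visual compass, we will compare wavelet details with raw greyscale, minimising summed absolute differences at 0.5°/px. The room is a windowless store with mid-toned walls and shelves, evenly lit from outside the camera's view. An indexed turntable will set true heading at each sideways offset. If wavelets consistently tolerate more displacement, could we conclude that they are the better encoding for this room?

Review: Steel shelving could corrupt a magnetic reference heading, but yours comes from a turntable.

A subtler issue arises whenever a filter also wipes out a dominant backdrop, because the wiping alone may explain its success. Outdoors, wavelets remove bright sky, while raw pixels are probably pulled towards nearby outlines against it. There, wavelets earn credit only by beating pixels with the sky set to zero.

That handicap requires a glaring region in the picture, and your room offers no sky, windows or visible lamps. In an evenly lit interior, ordinary intensity matching is a sound baseline. A consistent win would support your conclusion for this room at this resolution. Go ahead with raw greyscale, and report for each encoding the offset at which 10% of locations exceed 22.5° of error.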